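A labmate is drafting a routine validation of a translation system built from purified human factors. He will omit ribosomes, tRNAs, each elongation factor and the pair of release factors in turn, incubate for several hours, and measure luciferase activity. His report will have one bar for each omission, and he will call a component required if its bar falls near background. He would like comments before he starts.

The plan is sound for ribosomes, tRNAs, eEF1 and eEF2, since removing any of them essentially stops translation. The release factor bar needs a second measurement. Leaving out eRF1 and eRF3 costs little activity over several hours, even though part of the product becomes slower-migrating and stays that way after RNase treatment. His rule would label the factors dispensable despite a real termination defect.

He should put a tag on the reporter's N terminus and save part of each reaction for a Western blot from the outset. Because laboratories do not all see the same behavior, he needs to compare the complete and release-factor-free lanes under his own conditions. The gel should resolve small extensions, and weak reactions should be scaled up so that faint upper bands are visible.

A steep fall in activity would let him keep the bar chart as it is. High activity with no shift would call for a direct peptide release assay and contamination tests. High activity with a shift would mean reporting the blot as his evidence that normal termination requires the factors.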